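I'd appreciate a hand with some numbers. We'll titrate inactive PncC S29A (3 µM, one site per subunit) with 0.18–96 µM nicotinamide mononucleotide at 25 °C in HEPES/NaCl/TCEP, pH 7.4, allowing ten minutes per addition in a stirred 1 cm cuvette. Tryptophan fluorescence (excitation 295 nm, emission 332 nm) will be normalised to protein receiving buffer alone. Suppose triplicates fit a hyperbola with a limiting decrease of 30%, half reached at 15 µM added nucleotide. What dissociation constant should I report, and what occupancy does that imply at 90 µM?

The hyperbola gives the midpoint in added nucleotide, whereas Kd is the free concentration at half occupancy. At that point, 1.5 µM of your 3 µM sites is filled, leaving 15 − 1.5 = 13.5 µM free. Fitting the quadratic binding equation will handle this modest depletion directly and supply the uncertainty.

Could absorption by the nucleotide mimic quenching? Oxidised NMN peaks near 266 nm, absorbs weakly at 295 nm and is essentially transparent at 332 nm. Allowing roughly 200 M⁻¹ cm⁻¹ at 295 nm, even 96 µM gives an absorbance of only 0.02. That would dim the signal by about 2% at the final addition and 0.3% at the midpoint, far short of a saturating 30% decrease. Your buffer titration covers dilution and photobleaching.

At 90 µM added, about 2.6 µM is bound and 87.4 µM is free, so occupancy is 87.4/(13.5 + 87.4).

Report a Kd of about 13.5 µM, which implies about 87% occupancy at 90 µM.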